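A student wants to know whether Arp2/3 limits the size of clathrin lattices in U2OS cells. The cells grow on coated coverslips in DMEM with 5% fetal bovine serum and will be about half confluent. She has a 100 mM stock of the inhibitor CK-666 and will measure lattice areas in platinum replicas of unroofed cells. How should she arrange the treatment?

Her comparison needs a reference in which an activity has stopped, but things that are nominally off often keep running. In magnetic resonance rooms, lighting can emit radio noise with the wall switch off, probably because its power supplies remain live. Comparing a lit room with a dark one then wrongly clears the lighting.

CK-666 is her wall switch. If Arp2/3 works in both groups, their lattices will look too similar, and she will underrate its influence. Her growth medium invites this error, because cells treated in 2–10% serum keep abundant branched actin. Whether serum weakens the drug or stimulates its target is unknown.

She should lower the serum to 0.1% for about 18 hours, then treat for four hours with 200 µM drug (4 µL of stock per 2 mL), still in 0.1%. Starvation alone enlarges flat lattices, so her control needs identical media with 0.2% DMSO. After unroofing in ice-cold buffer and fixing immediately, she should score branched networks in the micrographs, confirming that controls retain them and most treated lattices lack them.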